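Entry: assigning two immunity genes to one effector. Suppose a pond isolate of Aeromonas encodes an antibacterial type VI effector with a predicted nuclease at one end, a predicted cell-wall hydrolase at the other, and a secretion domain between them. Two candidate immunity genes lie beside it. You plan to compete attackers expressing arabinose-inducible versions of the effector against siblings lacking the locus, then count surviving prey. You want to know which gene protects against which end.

Begin with the siblings, but do not score an end as inactive because they survive it. One Aeromonas effector has a secreted, functional domain that spares kin with no immunity to it, so sibling counts alone miss that whole pair.

Give prey lacking the effector and both immunity genes an empty vector, either gene, or both. In attackers lacking the chromosomal effector, express the full protein or either single-toxin truncation, keeping the secretion domain. Include empty-vector and secretion-deficient attackers. Mix at 4:1 attacker to prey and incubate for four hours at 30 °C on LB agar with 0.05% arabinose. Assign a pair when only one gene protects against a truncation.

If a truncation leaves unprotected siblings unharmed, continue as follows.

1. Confirm that it is secreted.
2. Express its toxic domain in another species, such as laboratory E. coli, adding a periplasmic signal for the hydrolase. Use the secretion domain alone as a control. Toxicity shows activity, although a delivered dose may still not kill. E. coli may not be susceptible, so if nothing happens, check expression and record the activity as unresolved.
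3. If it is toxic, identify the attacker's other antibacterial effectors, whose killing would mask yours. Compare wild-type and secretion-deficient secretomes, because genome analysis can miss one.
4. Delete those effectors, retaining immunity and structural genes. Verify that killing of the second species disappears, and returns with your full effector.
5. Repeat the mapping with three changes together: the second species, the stripped attacker and stronger induction, for which 0.1% arabinose works. Prey susceptible to both ends should need both genes against the full protein.

Before attributing a difference to the prey, test both species with the same attacker and induction. If siblings resolve both pairs, stop there. Otherwise, keep the assignment open and take the unexplained end into a second species.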